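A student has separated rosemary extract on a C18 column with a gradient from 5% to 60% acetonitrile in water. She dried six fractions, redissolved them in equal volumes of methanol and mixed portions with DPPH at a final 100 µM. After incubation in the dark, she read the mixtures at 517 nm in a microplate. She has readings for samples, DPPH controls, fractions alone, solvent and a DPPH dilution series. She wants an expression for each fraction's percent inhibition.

A hasty calculation would correct these readings for radical lost on the column, and so understate every fraction's activity. Following the radical from mixing to detection shows why.

1. Let C be the control's radical concentration and x the amount removed by a fraction. The true inhibition is 100x/C.

2. Suppose the measurement itself removes a fixed amount L. With response factor k, the control gives k(C − L) and the sample gives k(C − x − L), provided some radical survives in both.

3. Their difference is kx. Dividing by the control signal gives an apparent inhibition of 100x/(C − L), which is too high by the factor C/(C − L).

4. Ask when L matters. It does when DPPH is injected into a water-rich reversed-phase gradient, which reduces the radical in transit and can erase its peak. One then injects DPPH alone at rising concentrations and works where the ratio of radical to reduced form has leveled off, perhaps at 2.5 mM.

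5. Trace this student's radical. It was added after the separation and read in a well. Only rosemary extract crossed the column, so L is zero and the factor is one. Her 100 µM is appropriate.

6. Remove the background. Define A(control) as the DPPH control reading minus the solvent reading, and A(sample) as the mixture reading minus that of the fraction alone.

7. Confirm from the dilution series that the readings lie in the linear range. Then, to the usual approximation, A(control) = kC and A(sample) = k(C − x).

8. Substitute into the first expression, and k cancels: inhibition = 100 × [A(control) − A(sample)]/A(control).

This is the ordinary plate formula. She can apply it to the readings she already has and compare the fractions at the same incubation time.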